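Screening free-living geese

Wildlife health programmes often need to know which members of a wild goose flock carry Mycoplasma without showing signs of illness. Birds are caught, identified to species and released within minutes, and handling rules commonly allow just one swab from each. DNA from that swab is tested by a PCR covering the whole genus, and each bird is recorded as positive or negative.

Take the swab from the cloaca, inserting it gently about 1–2 cm and rotating it against the lining. Experience with chickens suggests the throat, but goose mycoplasmas mainly occupy the cloaca and reproductive tract, including in healthy wild birds. Expect perhaps three in four cloacal samples to be positive, against a few in a hundred from the throat. Scarce throat positives therefore cannot show that carriers are rare. These proportions rest on sparse evidence, largely from carcasses, so where allowed, sample both sites in some birds and compare how many each site alone detects.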